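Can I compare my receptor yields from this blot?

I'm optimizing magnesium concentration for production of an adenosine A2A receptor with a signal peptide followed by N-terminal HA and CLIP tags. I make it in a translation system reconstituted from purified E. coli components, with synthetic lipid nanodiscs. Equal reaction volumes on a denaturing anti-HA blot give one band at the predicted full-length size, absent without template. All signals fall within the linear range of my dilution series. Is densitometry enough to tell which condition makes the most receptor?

Yes. Anti-HA can undercount receptors with this tag layout when cells process them into a mature, N-glycosylated form that the antibody misses. Your purified translation system has no secretory pathway or glycosylation machinery, so that form cannot arise.

Go ahead with anti-HA. Subtract local background from each full-length band, divide by the signal from a reference reaction on the same blot, and average across independent reactions. Since you loaded equal volumes and stayed within the linear range, the highest value identifies the magnesium concentration with the best yield of full-length protein.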